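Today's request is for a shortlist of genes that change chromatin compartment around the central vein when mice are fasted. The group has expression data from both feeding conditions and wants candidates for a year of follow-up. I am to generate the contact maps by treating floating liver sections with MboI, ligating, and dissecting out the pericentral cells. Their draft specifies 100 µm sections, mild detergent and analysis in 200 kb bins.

A Hi-C contact is recorded only where chromatin has been cut and rejoined. MboI cuts poorly in liver sections much thicker than one nucleus, so the draft risks leaving me ranking genes on noise. I need sections of 8–10 µm, about a tenth of the proposed thickness.

Blocks fixed for 4 h at 17°C in 1% paraformaldehyde and quenched with glycine will be firm enough. I can then follow cold lysis with a full hour in 1.2% SDS at 65°C, quench with Triton, digest overnight, fill in with biotin and ligate for 8 h. Gentler handling would sacrifice digestion needlessly.

For both fed and fasted tissue, I will confirm that the DNA drops to a smear and returns to a tight high-molecular-weight band. Maps at 200 kb call for roughly 300 diploid equivalents each. At 6 pg apiece, that is 1.8 ng, or around 600 nuclear profiles. Once most deduplicated pairs prove valid, I can call compartments and match the switches to expression.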